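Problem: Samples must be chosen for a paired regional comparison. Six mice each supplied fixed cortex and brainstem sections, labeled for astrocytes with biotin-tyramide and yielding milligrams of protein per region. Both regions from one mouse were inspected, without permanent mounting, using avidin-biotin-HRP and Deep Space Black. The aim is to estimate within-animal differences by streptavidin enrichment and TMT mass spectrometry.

Each channel's signal comes from proteins captured through covalently deposited biotin, which survives both staining and hot extraction. Rejecting the inspected tissue as blocked would sacrifice a whole pair, so retain all six mice. Sonicate each region separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and incubate at 99 °C for one hour before enrichment. Check that both stained samples cluster with their respective regions. Minor protein-specific effects have not been excluded. If that pair stands apart, compare stained and unstained sections from one animal before blaming the stain.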